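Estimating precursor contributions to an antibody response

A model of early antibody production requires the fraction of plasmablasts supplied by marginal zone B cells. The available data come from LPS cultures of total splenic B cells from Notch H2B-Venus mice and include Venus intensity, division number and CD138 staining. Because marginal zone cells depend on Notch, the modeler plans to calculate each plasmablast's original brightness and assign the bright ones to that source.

These intensities arise from founder brightness, division and possibly differentiation-linked reporter loss. About half of marginal zone cells are initially dim despite high Hes1, and these appear better primed to differentiate. Moreover, within a generation, reporter-low cells become commoner as CD138 increases. Back-calculation is therefore likely to undercount marginal zone descendants. Instead, sort marginal zone and follicular founders by surface markers, mix congenically distinguishable populations at their natural ratio, and count each one's plasmablasts. Because the reporter evidence is correlative and from one line, also check Venus against CD138 within each division peak.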